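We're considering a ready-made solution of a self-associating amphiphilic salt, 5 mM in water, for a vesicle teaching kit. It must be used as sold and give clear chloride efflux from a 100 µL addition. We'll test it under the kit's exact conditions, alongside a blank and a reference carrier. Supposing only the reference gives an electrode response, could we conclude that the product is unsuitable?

Most people would first suspect the vesicles or electrode, but a responding reference clears both.

A negative from just one preparation of a self-associating substance also invites caution, since delivery can decide whether activity appears. Some salts are silent from plain water yet transport from DMSO. The cause is unknown and reports conflict, so anyone calling the molecule itself inactive should first check it from DMSO.

That effect misleads only when a conclusion extends beyond the preparation tested. Yours doesn't, because the product must be used as sold. The salt might well work from another solvent, and the bottle would still fail your requirement. So yes, you could reject it with no further runs. Record that the 5 mM solution in water gives no detectable efflux at the kit's dose.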